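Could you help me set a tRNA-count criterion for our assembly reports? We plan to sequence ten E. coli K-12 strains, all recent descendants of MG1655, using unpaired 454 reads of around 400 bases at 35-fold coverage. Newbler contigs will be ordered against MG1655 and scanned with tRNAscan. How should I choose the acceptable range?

People often fear that the reference is too distant, but recent descendants should have essentially its gene content.

The harder issue is forecasting what comes out of a process from what goes in. Wherever some sequences pass through poorly, that forecast is too hopeful. Balanced pools of synthetic DNA, for instance, can lose many designs during cloning, for unresolved reasons, and picking extra colonies recovers few of them.

Your bottleneck is assembly, where repeats longer than a read break contigs. A range based on what the cells contain would fail good drafts.

Base it on what the pipeline delivers, which is about 46 of the 86 genes. Tandem arrays at contig breaks generally leave no copies behind, most rRNA-operon tRNAs are absent as well, and sequencing deeper won't change that. Begin with 39–53, bearing in mind that this isn't a validated threshold. Then put several trusted assemblies through identical steps and centre the range on their median. State whether you scan all contigs or just the ordered sequence, and align outliers to MG1655 to look for losses outside the repeats.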